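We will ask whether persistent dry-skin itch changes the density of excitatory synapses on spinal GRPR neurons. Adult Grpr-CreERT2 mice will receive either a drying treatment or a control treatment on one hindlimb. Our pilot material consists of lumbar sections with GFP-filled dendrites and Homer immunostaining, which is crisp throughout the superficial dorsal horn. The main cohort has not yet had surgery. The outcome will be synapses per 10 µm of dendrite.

The primary count will use virally expressed PSD95-tagRFP. Many excitatory synapses on GRPR neurons have little detectable Homer, despite bright neighbouring puncta and normal Homer1 mRNA. Homer would underestimate density by an unknown amount, and a change in staining could be mistaken for a change in synapse number.

1. We will co-inject about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP per 300 nl. Lumbar injections will be 400 µm lateral and 300 µm deep, at 30–40 nl/min.
2. Mice will receive tamoxifen four to five days later and be perfused with 4% formaldehyde roughly 18 days after surgery.
3. We will immunostain 60 µm sections for GFP and glutamatergic boutons, leaving red for tagRFP. Some sections will include Homer.
4. We will collect Airyscan stacks with a 63×/1.4 objective at 0.3–0.5 µm steps, matching depths between groups.
5. An observer blind to treatment will trace dendrites expressing both constructs in several sections per mouse, marking tagRFP puncta in spines and shafts with the bouton channel hidden. Dendrites with Homer but no tagRFP probably missed that vector and will be excluded. If overlap prevents tracing, we will label more sparsely.
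6. Density will equal 10 × puncta ÷ traced length in micrometres. Groups will be compared using one value per mouse.
7. We will confirm that most spines contain tagRFP and that puncta face glutamatergic boutons. The proportion of tagged puncta lacking Homer will estimate what immunostaining would have missed.
8. Because PSD95 overexpression can alter synapse size and number, we will compare spine density with fill-only controls under both treatments.

The tag is not proven to reveal every synapse, so we will report the outcome as the density of PSD95-labelled sites.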